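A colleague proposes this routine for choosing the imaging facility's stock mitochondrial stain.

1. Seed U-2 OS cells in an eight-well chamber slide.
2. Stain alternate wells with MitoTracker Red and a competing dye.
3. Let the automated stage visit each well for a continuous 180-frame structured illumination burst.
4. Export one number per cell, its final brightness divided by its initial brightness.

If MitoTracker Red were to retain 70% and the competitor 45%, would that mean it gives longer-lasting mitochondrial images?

Each exported number pools all the fluorescence inside a cell boundary, whichever organelle emits it. In U-2 OS cells under continuous structured illumination, MitoTracker Red loaded at 0.5 μM appears in the endoplasmic reticulum (ER) within tens of frames, and that signal keeps gaining on the mitochondria. Automating the run and taking an endpoint ratio still counts it. The ratio also hides the brief brightening that precedes fading.

The supposed result would therefore show greater retention of total fluorescence. Within mitochondria, the two dyes might fade about equally. I would revise the routine as follows.

1. Save every frame of each burst.
2. Segment mitochondria afresh in each frame. Start by trying an automatic threshold, and look through the masks to confirm that dim mitochondria stay in and bright ER stays out.
3. Plot mean mitochondrial intensity beside whole-cell intensity. This is the change that matters most. The mitochondrial trace reflects bleaching, leakage and swelling together, so describe it as usable signal.
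4. Export frames to 20% loss and retention at frame 180, as differences may emerge late.
5. Score off-target fluorescence separately, using line profiles against an ER marker to establish where it lies.
6. Measure mitochondrial full width at half maximum, and record when it reaches 125% of baseline. Swelling can occur with no visible leakage.
7. For one burst at the facility's settings, plot unscaled cell, mitochondrial and non-mitochondrial intensities. Then compare an unexposed field in that well with the first frame. An outside rise in the exposed field alone means light drives it, while a rise in both points to time or loading. If it rises only relative to mitochondria, it may have been present all along, or bleaching may be hiding new leakage.

Keep the per-cell ranking if the traces agree and outside signal remains low. If they diverge, stock the dye with the better mitochondrial trace.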